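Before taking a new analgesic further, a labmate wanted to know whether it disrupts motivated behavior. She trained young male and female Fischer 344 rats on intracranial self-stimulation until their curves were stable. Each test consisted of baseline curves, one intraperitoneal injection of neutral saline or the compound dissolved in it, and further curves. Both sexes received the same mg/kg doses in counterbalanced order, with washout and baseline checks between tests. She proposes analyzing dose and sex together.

Her analysis is appropriate. A shared injection protocol becomes a concern when lactic acid is used to depress responding so that an analgesic can restore it. Fischer 344 females may then need about a third of the male concentration, and the male level can leave them impaired for at least two weeks. Reports differ among laboratories, so anyone adding acid should check each sex with an ascending pilot.

These sessions contained only saline or the compound. There is no noxious challenge whose strength needs matching, and equal doses are what allow her to ask whether the sexes respond differently to the drug.

She should fit each frequency-rate curve for its maximum, Rmax, and its half-maximal frequency, EF50. She can then calculate Rmax before minus after, and log EF50 after minus before, so that positive values indicate depression. Each outcome goes into a mixed model with dose, sex and their interaction, plus a random intercept for rat. She should report the effects with confidence intervals and proceed as planned.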